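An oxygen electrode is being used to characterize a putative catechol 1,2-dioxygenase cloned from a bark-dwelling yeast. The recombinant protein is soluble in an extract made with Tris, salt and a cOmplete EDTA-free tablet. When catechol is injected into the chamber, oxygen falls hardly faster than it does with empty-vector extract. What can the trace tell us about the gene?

Each catechol cleaved consumes one oxygen molecule, so activity in units equals the background-corrected oxygen decline, in mM per minute, times chamber volume in mL. That activity is a product:

Activity = enzyme amount × intrinsic rate × iron-loaded fraction × fraction surviving storage × fraction escaping inhibition.

A gel establishes only the first factor, and any of the others can flatten the trace. With cOmplete EDTA-free, the last can fall below a tenth. This is known for just one yeast enzyme, so it needs measuring here.

To isolate it, make the other factors cancel. Divide one fresh pellet and lyse it cold at pH 7.5, with and without the tablet, omitting EDTA. Measure immediately, because freezing can drive survival to zero in both halves. The ratio of net rates, with tablet over without, estimates the last factor.

Since extraction could differ between halves, also dose tablet-free extract with cocktail, matching the original concentration and contact time. A rate that emerges on omission and drops on addition establishes both interference and a working gene. If every trace stays flat, examine iron loading, tag position and other substrates.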